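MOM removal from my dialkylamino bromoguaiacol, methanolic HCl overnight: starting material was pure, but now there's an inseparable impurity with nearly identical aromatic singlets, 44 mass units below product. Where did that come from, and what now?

That is almost certainly the chloro analogue, which should show a 3:1 isotope pair instead of 1:1. Your electron-rich ring can protonate at the carbon bearing bromine, especially ortho to the amine and para to the new hydroxyl. Chloride probably carries the bromine off, creating a chlorinating mixture. Switch to HBr, so any bromine released can go back on.

1. On a small scale first, slowly add acetyl bromide (4 equiv, exothermic) to the substrate in dry methanol (0.1 M) at -60 °C. Stir for 30 minutes, then about 12 hours at room temperature, and evaporate to the hydrobromide. Omit electron-rich scavengers, which could trap bromine.
2. If that is messy, try TMSBr (3 to 4 equiv) in DCM at -30 to 0 °C, or 20% TFA in DCM at 0 °C, checking every 15 minutes and quenching into cold bicarbonate before concentrating.
3. If LCMS shows debromination (78 lower) with all three, install the bromine after deprotection.

Recrystallisation rarely separates such pairs, so remake the batch or try preparative HPLC on a phenyl-hexyl column. Avoid HCl when making the salt, too.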